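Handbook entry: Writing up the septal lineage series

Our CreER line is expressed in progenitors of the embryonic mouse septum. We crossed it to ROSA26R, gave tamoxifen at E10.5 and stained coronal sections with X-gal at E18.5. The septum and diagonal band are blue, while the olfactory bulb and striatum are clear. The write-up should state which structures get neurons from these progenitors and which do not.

Score blue structures as recipients. Score clear ones as "no contribution detected with this driver, timing and reporter," because staining needs both recombination and continued reporter expression.

1. Examine recombination first, since suitable drivers let ROSA26R label most adult forebrain neurons. Confirm that Cre acts before bulb and striatal neurons are born, and remove any neomycin cassette, which can weaken the driver.
2. Add E9.5 and E11.5 pulses, because each dose marks cells only about 12 to 48 hours later.
3. If absence matters, breed the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. ROSA26R appears to miss some Fgf8-CreER and Fgf17-CreER lineage neurons, even at E18.5. The evidence is qualitative, the cause is unknown and labs disagree, so test our line.
4. Match age, tamoxifen and section levels, so that Tau-only label points to a ROSA26R false negative. Keep ROSA26R for progenitors, which Tau misses.
5. Check surprising label with no-tamoxifen controls and Cre in situ hybridization, since leakiness or another expression site could explain it.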